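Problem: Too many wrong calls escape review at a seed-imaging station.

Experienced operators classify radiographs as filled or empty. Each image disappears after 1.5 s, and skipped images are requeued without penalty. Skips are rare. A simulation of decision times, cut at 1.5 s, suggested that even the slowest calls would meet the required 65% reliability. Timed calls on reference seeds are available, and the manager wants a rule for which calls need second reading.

Likely cause: Operators demand less evidence as the image's time runs down, although skipping is free. Accuracy then fades to roughly chance, even on clear images, which the simulation misses.

Fix: Using reference calls and their times t, fit logit(p) = b0 + b1·min(t − a, 0) + b2·max(t − a, 0) per operator. Require b1 ≥ 0 and scan a for minimum squared error. Review calls made after the curve drops below 65%, treating last-moment calls as unread.

Check: Evidence for this behaviour is inconsistent across labs, so verify the decline and cutoff on fresh reference seeds.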